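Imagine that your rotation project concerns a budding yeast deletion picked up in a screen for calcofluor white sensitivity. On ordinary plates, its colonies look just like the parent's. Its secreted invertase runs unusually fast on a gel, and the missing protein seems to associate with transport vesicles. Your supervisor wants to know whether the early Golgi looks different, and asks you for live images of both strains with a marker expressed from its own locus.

Most of you would put mCherry on Anp1 or Mnn9. But consider their job. They build mannan, and your gel and plates already point to trouble there. A bulky tag probably costs a little activity, which this mutant may be unable to spare, however healthy its colonies look.

Suppose you do get the strain. These enzymes stay in the Golgi by being carried backward continually. If that transport falters, the dots fade, and you report missing cisternae that are still there. Shrinking the tag won't help.

So write down the defects before ordering primers, and cross off everything in those pathways, including the GDP-mannose transporter Vrg4. Then ask which remaining Golgi protein has already been tagged in your mutant. In ecm9Δ, which grows normally yet presents both problems, the answer is Yol107w.

That precedent is just one deletion, so test your own choice. Transform both strains, with SEC7 as a tagging control. Confirm overlap with Anp1 in the parent. Finally, compare total and punctate fluorescence between strains before you trust any count.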